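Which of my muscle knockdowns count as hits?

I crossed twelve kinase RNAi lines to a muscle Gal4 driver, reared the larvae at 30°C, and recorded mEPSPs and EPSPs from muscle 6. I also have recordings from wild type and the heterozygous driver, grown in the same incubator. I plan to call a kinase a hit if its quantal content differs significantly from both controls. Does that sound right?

Best answer: That rule can discard real hits. At 30°C, a muscle driver alone can shrink minis by about a third and raise quantal content by about half. A knockdown that blocks this compensation can therefore match wild type in quantal content.

Measure your own driver's offset first, since the evidence comes from one laboratory and excludes RNAi. Then test each knockdown against the driver carrying a neutral hairpin, reared alongside it. Because heat can itself limit compensation, repeat candidates at 25°C and confirm that the knockdown still works there.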